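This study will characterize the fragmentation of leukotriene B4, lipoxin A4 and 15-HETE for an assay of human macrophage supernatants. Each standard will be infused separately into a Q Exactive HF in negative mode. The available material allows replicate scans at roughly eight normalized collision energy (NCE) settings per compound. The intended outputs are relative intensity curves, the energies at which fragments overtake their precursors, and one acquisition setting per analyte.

The usable energy range will be established before any fitting. Mediator spectra on this instrument are often invariant below about NCE 18, so a design concentrated near 10 risks collecting duplicates. Because this has not been shown for every compound, replicates at 10, 18 and 20 will be compared first.

Where change begins after 18, the remaining settings will be 22, 24, 27, 32 and 40. A difference between 10 and 18 beyond scatter will move some settings lower. Agreement at all three will move the search upward.

Ions will be extracted within 5 ppm and expressed as fractions of summed scan intensity. Each will be fitted with a shifted, scaled log-normal curve by bounded least squares from multiple starts, omitting points below the plateau edge. At least five distinct energies will be required, with the plateau counted once. Residuals will be examined for trends at both extremes.

No prediction will be reported below the edge. Crossovers already passed on the plateau will be listed as unresolved. Each acquisition setting will maximize the product of that analyte's fitted fragment curves.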